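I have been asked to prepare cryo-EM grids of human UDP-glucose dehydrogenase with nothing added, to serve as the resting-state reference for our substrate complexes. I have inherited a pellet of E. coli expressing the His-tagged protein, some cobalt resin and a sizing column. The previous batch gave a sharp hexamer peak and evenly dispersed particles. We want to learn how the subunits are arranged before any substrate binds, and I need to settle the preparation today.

Normally I would trust affinity purification and gel filtration to give empty protein, but this enzyme keeps the host's UDP-4-keto-xylose through both. My reference would be biased toward the inhibited hexamer. I will therefore wash the loaded resin with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, leaving out glycerol, until the 260 nm peak is gone. After elution and dialysis, I will boil and spin a concentrated aliquot. If its supernatant still shows nucleotide at 262 nm, I need a longer wash before freezing grids.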